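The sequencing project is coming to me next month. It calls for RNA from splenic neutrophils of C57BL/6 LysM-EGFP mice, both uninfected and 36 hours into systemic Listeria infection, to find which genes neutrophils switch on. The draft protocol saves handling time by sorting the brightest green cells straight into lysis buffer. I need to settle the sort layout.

The gate matters more than the handling time. In controls, the brightest cells will be neutrophils, with monocytes lower down. In spleens with established Listeria infection, EGFP no longer resolves the two. I would be comparing neutrophils with a mixture, and monocyte transcripts would look like induced neutrophil genes. I could only call those infected libraries myelomonocytic.

To justify a green-only sort, I'd need a pilot with around three mice per condition, at our dose and 36 hours. I'd identify the subsets by antibodies, overlay their EGFP at fixed voltages with nothing off scale, and require separation in each condition. I have little reason to expect it here.

Staining the actual samples is simpler. I need a viability dye, CD11b, Ly6C and the Ly6G clone 1A8. The Gr-1 antibody RB6-8C5 won't do, as it labels both populations. I'll keep everything cold and collect live, single, CD11b-positive, Ly6G-positive, Ly6C-intermediate cells from both groups, whatever their green intensity.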